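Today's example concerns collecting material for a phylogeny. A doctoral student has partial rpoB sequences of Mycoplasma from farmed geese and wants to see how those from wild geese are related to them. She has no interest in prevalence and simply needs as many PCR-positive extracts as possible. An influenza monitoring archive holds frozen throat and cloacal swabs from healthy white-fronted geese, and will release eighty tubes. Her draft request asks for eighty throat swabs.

Every sequence in such a tree begins as DNA rubbed off one small patch of mucosa, so the yield depends on where the organism lives. Chicken medicine teaches us to think of airways. In geese, however, mycoplasmas such as M. anserisalpingitidis occupy the cloaca and reproductive tract, and that holds beyond farms and beyond sick birds. Eighty throat tubes might give her a handful of positives, whereas eighty cloacal tubes could give dozens.

She should therefore request cloacal swabs, each from a different bird. She then screens the extracts by genus 16S PCR, with an internal control because faecal material can block amplification. Next she runs species assays and sequences part of rpoB from the M. anserisalpingitidis positives. Anything that the species assays fail to name deserves 16S sequencing.

Those yields are rough, because few wild populations have been examined. She can test the choice by spending her first tubes on matched pairs from the same geese. And remember that similar sequences in wild and farmed birds will not by themselves prove transmission.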